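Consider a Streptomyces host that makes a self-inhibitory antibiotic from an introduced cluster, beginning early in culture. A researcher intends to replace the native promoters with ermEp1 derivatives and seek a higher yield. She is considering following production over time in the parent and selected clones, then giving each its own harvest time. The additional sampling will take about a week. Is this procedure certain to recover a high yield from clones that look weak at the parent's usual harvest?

A hasty comparison at the parent's optimum can label an unfinished culture a poor producer. After this kind of promoter replacement, product can appear about half a day later and continue accumulating for days beyond the parent's peak. The pattern is known from a few coarsely sampled pamamycin clones of Streptomyces albus, and its cause is unresolved.

The answer is nevertheless no. Separate harvests are the first thing to try, but some clones make little at any time. The purpose of the time course is to tell those apart from good producers on another schedule.

Grow the parent and two or three selected clones in triplicate, starting from matched inocula. Assay biomass and each congener at 12 h intervals from inoculation to 96 h, with one additional sample around 18 h. Allow for a shift in either direction, and prolong any culture still gaining product.

Where the curves match, keep the parent's harvest. Where they differ, try individual harvest times, and adopt an engineered clone only if its measured yield then exceeds the parent's best.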